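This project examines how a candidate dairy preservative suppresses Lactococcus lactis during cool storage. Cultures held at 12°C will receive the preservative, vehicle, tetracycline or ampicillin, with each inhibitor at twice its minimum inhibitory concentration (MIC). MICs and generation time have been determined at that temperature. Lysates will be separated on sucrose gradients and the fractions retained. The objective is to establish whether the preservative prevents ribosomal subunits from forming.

The primary comparison will use the earliest samples. All arms will receive [14C]-uridine at dosing, with radioactivity and A260 profiled at about 1%, 15% and 100% of a generation. Peaks confined to late samples will be scored as possible damage. Falling turbidity, RNA leakage or an extra ampicillin peak will restrict analysis to preceding harvests.

An endpoint profile is insufficient because drugs with nonribosomal targets can mimic precursor accumulation. Vancomycin can generate a roughly 40S species in E. coli after a generation at 15°C, conceivably by lysis. This is sparsely documented, and our ampicillin arm will test for anything comparable here.

A precursor designation will further require:

1. The immature/total rRNA ratio by primer extension exceeds that of corresponding vehicle fractions.
2. Mass spectrometry detects assembly factors, since protein deficits alone are ambiguous.
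3. Label passes into mature particles after washout and addition of 1000-fold excess unlabeled uridine, judged against a vehicle chase.

Direct inhibition will be reported only if bulk, cell-free and ribosomal protein synthesis remain unimpaired above the MIC.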